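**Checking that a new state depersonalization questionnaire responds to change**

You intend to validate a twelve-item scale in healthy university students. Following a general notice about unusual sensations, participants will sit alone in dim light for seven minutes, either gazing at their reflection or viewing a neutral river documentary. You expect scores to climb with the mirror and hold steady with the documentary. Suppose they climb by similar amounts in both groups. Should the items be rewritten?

**Action:** Rerun the comparison with a factual article as the control before changing any items. Keep the room, light level and duration the same as for the mirror.

**Reason:** A nature documentary viewed under these conditions really does raise depersonalization/derealization (DPDR) in average and high trait dissociators. A sound questionnaire should register that, so parallel increases don't show that yours is faulty. Reading leaves DPDR without a detectable rise across trait levels. A blank screen is not an assured alternative, since idleness in dim light could be what drives the effect.

**Checks:** Assess trait dissociation on a separate, earlier day. Give your scale, an established DPDR scale and an absorption measure before and after every condition, and examine changes by trait level. Video increases absorption at all levels, and reading increases it in average and high dissociators, so items that tap absorption may move in readers too.

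**Decision:** If both controls raise established DPDR scores, reconsider the room and notice. If the established scale separates mirror from reading and yours does not, revise your items.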